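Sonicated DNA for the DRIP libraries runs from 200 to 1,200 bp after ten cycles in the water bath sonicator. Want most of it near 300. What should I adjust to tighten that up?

Add more cycles first. A smear from 200 to 1,200 bp usually means shearing is incomplete, and because long fragments break more readily than short ones, extra time pulls the top down with little change at the bottom. On a Bioruptor-type bath, I'd try 30 seconds on and 30 seconds off, on high if adjustable, and expect to need about 15 to 25 cycles in total.

Run a time course on spare DNA at 10, 15, 20, 25 and 30 cycles, using a separate tube for each so the volume stays constant. Check them on a 1.5% agarose gel or TapeStation, and take the fewest cycles that put most of the DNA between 200 and 500 bp.

If the smear stays broad, check these in order:

- Keep the volume small and identical, typically 100 µl in 0.5 or 0.65 ml tubes. Use the manufacturer's recommended tubes, since the plastic affects energy transfer.
- Make sure the DNA is fully dissolved, at no more than about 100 ng/µl in TE. Viscous DNA shears unevenly, so dilute it and mix well.
- Spin the tubes briefly every five cycles, because droplets on the walls escape shearing and leave a long tail.
- Hold the bath at 4°C with the water at the marked level, and fill empty holder positions with tubes of water. Floating ice absorbs energy, while warming puts hybrids at risk.

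If the size plateaus above 500 bp, a Covaris on its 300 bp protocol will give a tighter distribution. You can also trim the finished library with a double-sided bead selection at roughly 0.6x and 0.8x, though that costs complexity when DRIP yields are low.

Before committing real samples, run DRIP-qPCR at a positive and a negative locus, with an RNase H control. Harder sonication can reduce hybrid recovery, and I'd accept 400 bp with good enrichment over 300 bp with poor enrichment.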